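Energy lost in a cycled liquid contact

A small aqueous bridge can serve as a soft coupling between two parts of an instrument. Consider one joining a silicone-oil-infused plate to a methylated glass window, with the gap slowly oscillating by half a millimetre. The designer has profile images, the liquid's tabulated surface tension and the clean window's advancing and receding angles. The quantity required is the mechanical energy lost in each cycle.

The usual calculation holds the window at its dry receding angle during stretching and its dry advancing angle during compression, but the window may no longer be dry. Oil migrates over the bridge and can gather in a pinning ridge, even on chemically similar glass. The window's contact line then stays almost still while the infused end slides. Its angle varies continuously across about double the dry range, so a calculation built on plateaus gives the wrong force loop. Treating the window as lubricated also misses this variation.

Instead, extract the window's contact radius R, angle θ and signed principal curvature radii R₁ and R₂ at every height, keeping the two directions separate. Obtain the oil-cloaked tension γ from a pendant drop, and calculate

F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂).

The area enclosed by the force–height loop is the energy lost. Use images taken in the working orientation, since putting the infused plate on top can increase hysteresis. This picture rests on few materials at slow speeds, so verify the loop with a force sensor.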